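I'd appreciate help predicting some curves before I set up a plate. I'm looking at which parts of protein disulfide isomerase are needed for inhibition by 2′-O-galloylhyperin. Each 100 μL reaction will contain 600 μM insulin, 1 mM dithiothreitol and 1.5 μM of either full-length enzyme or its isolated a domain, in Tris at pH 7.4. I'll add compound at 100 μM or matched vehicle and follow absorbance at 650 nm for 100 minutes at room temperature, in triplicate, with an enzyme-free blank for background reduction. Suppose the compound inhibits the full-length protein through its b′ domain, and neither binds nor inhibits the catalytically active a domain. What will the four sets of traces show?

Absorbance at 650 nm here reports light scattered by aggregates of insulin B chain, released as the interchain disulfides are reduced. Enough chain must accumulate before aggregation begins, so each trace has a lag followed by a rise. Less enzyme activity means a longer lag and usually a shallower slope. Dithiothreitol alone produces the same signal more slowly.

The compound could add signal by absorbing or precipitating. However, a galloylated flavonol glycoside absorbs in the ultraviolet and violet, with negligible absorbance at 650 nm, and at 100 μM it is likely to stay dissolved. Even complete precipitation would supply only about 0.06 mg/mL of material, against about 3.5 mg/mL of insulin.

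It could instead hide signal by consuming reductant or hindering aggregation. Dithiothreitol is in tenfold excess, so substantial depletion would require repeated redox cycling, which is unlikely to dominate over 100 minutes at this pH and temperature. Insulin is in sixfold excess, making sequestration a small effect. Interference with nucleation is conceivable, but would have to be strong to mimic inhibition of this rapid precipitation. Moreover, if there were no enzyme inhibition and only such an artefact, both proteins' traces would be delayed, so the a domain pair provides a built-in check.

Full-length enzyme with vehicle should therefore rise first and most steeply, after a lag of very roughly 10 to 30 minutes, and may approach a plateau. With compound, it should rise later and more slowly, moving towards the enzyme-free blank without necessarily reaching it. The a domain with vehicle should rise ahead of the blank but probably behind uninhibited full-length enzyme, since it has one active site instead of two and lacks the b′ substrate-binding domain. The a domain with compound should essentially overlay its own vehicle trace, while the blank stays low until late in the run.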